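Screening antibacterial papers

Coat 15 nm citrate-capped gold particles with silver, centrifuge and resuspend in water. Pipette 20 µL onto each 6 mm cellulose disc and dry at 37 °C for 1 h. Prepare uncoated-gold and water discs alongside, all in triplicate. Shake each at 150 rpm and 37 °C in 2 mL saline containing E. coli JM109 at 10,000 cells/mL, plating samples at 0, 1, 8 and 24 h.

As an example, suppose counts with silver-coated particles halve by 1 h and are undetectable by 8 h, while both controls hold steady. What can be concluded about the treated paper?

I'll start with the silver. After centrifugation most is on the particles, although a little dissolved silver and coating reagent may remain with the pellet. Everything nonvolatile in the 20 µL stays on the disc. In saline, particles can remain attached, wash off or release silver ions. Chloride precipitates much of the released silver, but soluble chloride complexes remain, and there is no broth to mop them up. Killing could therefore happen anywhere in the tube. Any leftover reagent has been diluted by resuspension and then another hundredfold, so I think silver is the likelier agent.

Next I follow the roughly 20,000 cells. Could they just stick to the paper or die of starvation? Either would have to remove nearly all of them, yet counts hold steady with both water and gold discs. Neither is a convincing explanation.

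Finally, a sample goes onto agar, carrying some silver with it. Could that prevent colonies from forming? The small amount transferred diffuses into the plate and binds medium components, and the one-hour samples still give plenty of colonies. I doubt that carryover could turn a full count into zero.

I would conclude that the treated paper is bactericidal against JM109 in saline, and that the activity depends on the silver treatment. If 100 µL is plated undiluted, the detection limit is about 10 cells/mL, giving roughly a three-log reduction or more by eight hours. That is a sound positive screen, although it does not distinguish contact killing from released silver or establish performance in protein-rich fluids.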